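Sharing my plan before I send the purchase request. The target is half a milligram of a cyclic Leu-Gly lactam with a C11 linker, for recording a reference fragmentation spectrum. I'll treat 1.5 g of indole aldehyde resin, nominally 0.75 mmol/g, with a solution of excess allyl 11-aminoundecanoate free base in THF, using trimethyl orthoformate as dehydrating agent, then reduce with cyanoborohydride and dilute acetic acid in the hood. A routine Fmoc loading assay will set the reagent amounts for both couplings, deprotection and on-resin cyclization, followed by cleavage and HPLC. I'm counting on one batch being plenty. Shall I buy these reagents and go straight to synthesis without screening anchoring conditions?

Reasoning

The margin decides how much optimization is worthwhile. The resin nominally carries about 1.1 mmol, and the lactam has a mass near 353, so the theoretical yield is roughly 400 mg. Half a milligram requires only about 0.13% overall.

Reductive amination on indole aldehyde resin is intended for primary amines like this unhindered one. The free base needs no neutralization, THF swells polystyrene well, and the allyl ester tolerates cyanoborohydride. Excess amine limits double alkylation, while mediocre loading would show up in the Fmoc assay. Since the anchored amine carries no Fmoc, that reading comes after attaching an Fmoc group or the first residue.

Backbone anchoring of ordinary amino acid esters can suffer diketopiperazine formation at the dipeptide stage, but that requires an ester positioned to close a six-membered ring. Here it sits ten methylenes from the nitrogen, which removes the route. Acylating the secondary amine may be slow, although an unbranched chain and either glycine or leucine make a forgiving combination.

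Cyclization is the likeliest source of loss. On-resin closure relies on chains reacting with themselves before their neighbours, and at this loading some dimer and oligomer should be expected. However, the target is a flexible eighteen-membered ring with little strain, and the activated carboxyl has no adjacent stereocentre to epimerize. Even a pessimistic case of 20% loading, 50% through assembly, 10% cyclization and 30% recovery leaves about 1.2 mg.

One batch is very likely to be plenty. Buy the reagents and proceed without screening the anchoring conditions.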